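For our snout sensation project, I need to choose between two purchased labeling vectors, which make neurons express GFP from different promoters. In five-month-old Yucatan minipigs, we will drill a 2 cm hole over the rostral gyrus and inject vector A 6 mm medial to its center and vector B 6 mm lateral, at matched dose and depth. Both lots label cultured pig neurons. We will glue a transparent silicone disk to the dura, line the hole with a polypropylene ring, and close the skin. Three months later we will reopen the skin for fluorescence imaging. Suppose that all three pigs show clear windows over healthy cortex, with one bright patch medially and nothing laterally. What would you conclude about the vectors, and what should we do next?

The tempting reading is that A works and B does not, but that requires both injection sites to be where you expect them three months later.

A dead lot of B is unlikely, since it labels cultured neurons, although its promoter could still be weak in living cortex. A randomly failed injection would hardly strike the same side three times. Clouding or tissue damage does not fit clear windows over healthy cortex. Whatever happened is systematic, and it could belong to either the vector or the position.

Your window has a radius of 10 mm, so each site starts only 4 mm from its edge. The ring is held by the skull and the disk by the dura, while the labeled neurons belong to a brain that is attached to neither. From general knowledge of pigs, five-month-old Yucatans are still growing substantially, with the skull lengthening and the frontal sinuses expanding. A relative drift of only 1.5 mm a month could carry the center of a patch out of view, and animals of the same age would tend to drift alike.

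If the cortex shifted about 5 mm laterally relative to the window, B would lie under bone and A would sit just medial to the center. If it shifted 8 to 12 mm medially, A would be hidden and the medial patch would actually be B. That larger movement is less likely, but either would give your result with two good vectors. I cannot predict the direction, and drift remains a risk, but GFP alone cannot tell you which vector you are seeing.

I would conclude that at least one vector works in vivo, probably A, and that B has not been shown to fail. Before choosing, perfuse one pig and examine the cortex well beyond the window margins, sectioning through both injection sites. Two patches roughly 12 mm apart would identify the vectors by their order and allow a fair comparison. If there is only one, identify it by promoter-specific PCR, and choose that vector once the other pigs agree.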